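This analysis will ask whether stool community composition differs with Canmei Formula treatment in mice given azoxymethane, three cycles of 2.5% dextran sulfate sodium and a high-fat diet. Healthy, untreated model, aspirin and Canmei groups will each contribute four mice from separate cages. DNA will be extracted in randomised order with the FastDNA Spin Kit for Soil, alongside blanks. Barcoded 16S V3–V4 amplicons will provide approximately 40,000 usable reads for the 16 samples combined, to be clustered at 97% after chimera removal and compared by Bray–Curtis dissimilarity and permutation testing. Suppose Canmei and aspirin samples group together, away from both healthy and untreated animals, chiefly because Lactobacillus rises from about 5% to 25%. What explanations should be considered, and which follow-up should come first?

The depth works out to roughly 2,500 reads per mouse, which will miss many rare taxa. However, Bray–Curtis dissimilarity is driven mainly by abundant ones, and a rise from 5% to 25% means about 125 versus 625 reads, with a sampling error below one percentage point. Deeper sequencing would therefore not change this pattern. Separate cages and randomised extraction also make housing or processing effects unlikely, so consistent separation supported by the permutation test will be read as a treatment-associated change in composition.

Three explanations will be considered. Both treatments may reduce inflammation or tumour burden, creating conditions that favour Lactobacillus. Each may act directly on the bacteria, or through something shared, such as the dosing procedure or altered food intake. Alternatively, Lactobacillus may be unchanged in number while other bacteria decline, since an 80% fall in total load would give the same fivefold rise in its share. The resemblance to aspirin suggests a shared response, and the distance from healthy mice means that it cannot be described as restoration of a normal community.

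Whether Lactobacillus actually expands determines which of these is worth pursuing, and can be settled before using more animals. The first follow-up will therefore be qPCR for Lactobacillus and total bacterial 16S copies per gram of stool from the same mice, with a genuine increase then compared against colitis scores and tumour burden.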